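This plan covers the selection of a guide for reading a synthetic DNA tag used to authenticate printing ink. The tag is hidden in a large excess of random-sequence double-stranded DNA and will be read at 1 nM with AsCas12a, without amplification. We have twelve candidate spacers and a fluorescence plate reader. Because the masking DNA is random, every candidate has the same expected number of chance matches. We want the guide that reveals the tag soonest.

Each fluorescence curve arises from a search interrupted at sites with a PAM and matching seed. Time lost per site depends on the guide, so equal match counts still allow severalfold different slowdowns. We will score the eight guide bases nearest the PAM, preferring at least five purines and then low GC. Pyrimidine-rich seeds, above all uracil-rich ones, will rank last because they usually suffer most. Since exceptions occur, the leaders will be tested in triplicate in masking DNA. After subtraction of no-target controls, the shortest time to half-plateau will win.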